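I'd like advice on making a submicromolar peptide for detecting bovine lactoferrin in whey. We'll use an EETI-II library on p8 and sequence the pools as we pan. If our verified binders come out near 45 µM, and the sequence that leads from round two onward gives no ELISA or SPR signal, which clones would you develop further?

Develop your best verified binder, and test the leading sequence before dropping it. With this kind of library, screening can miss a weak binder that matures well, though that has been shown only once, with another target.

Pan equal inputs of the leader and plain scaffold, with and without lactoferrin, and titer without amplification. If recovery depends on lactoferrin and surpasses the scaffold's, try maturing both parents in parallel. Randomize their previously unvaried loops on p8 first, refine the winners on p3, and choose among folded synthetic descendants by SPR.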